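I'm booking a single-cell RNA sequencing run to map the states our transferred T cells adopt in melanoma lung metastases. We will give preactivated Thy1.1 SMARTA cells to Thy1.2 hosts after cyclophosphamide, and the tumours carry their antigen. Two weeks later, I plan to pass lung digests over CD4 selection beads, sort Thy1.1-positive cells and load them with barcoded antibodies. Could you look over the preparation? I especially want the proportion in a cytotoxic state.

Leave out the CD4 beads. In this model a large share of donors lack CD4, and at two weeks they express granzymes more often than the rest. The column would discard them, understating cytotoxic potential in a way that no later analysis could repair.

Sort live Thy1.1-positive cells directly, placing the gate with lung from a mouse given no donors. Include CD4 among your barcoded antibodies and divide the cells by that signal afterwards, checking on splenocytes that digestion spares it. Report the cytotoxic proportion for all donors and for each subset.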